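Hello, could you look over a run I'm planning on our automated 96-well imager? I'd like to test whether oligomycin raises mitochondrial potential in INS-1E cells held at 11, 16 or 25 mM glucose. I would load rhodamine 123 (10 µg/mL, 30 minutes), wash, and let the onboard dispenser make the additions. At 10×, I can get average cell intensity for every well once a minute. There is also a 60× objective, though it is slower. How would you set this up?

Use the 60× and accept fewer wells per run. At high glucose, oligomycin makes INS-1E mitochondria less fluorescent, although quench-mode analysis assumes their output is constant. Your 10× averages would present that as hyperpolarization. You need to resolve nuclei, which report cytosolic dye.

1. Assign oligomycin and vehicle wells at every glucose concentration. Program a low-glucose baseline, the glucose step, 2 µg/mL oligomycin or vehicle, and 1 µM FCCP.
2. Save the raw images. Export whole-cell intensity and, using a high-pass filtered copy, mitochondrial intensity to display the dimming.
3. Build a maximum-over-time mitochondrial image for each field, and restrict nuclear masks to pixels that mitochondria never occupy.
4. Apply those masks to unfiltered, background-corrected frames.
5. Require a nuclear decrease after glucose and an increase after FCCP. If these are missing, rerun with calibrated, nonquenching TMRM.
6. Score a glucose concentration as supporting hyperpolarization when nuclear and whole-cell values both fall further than in its vehicle wells. Where nuclei remain level, record no evidence of hyperpolarization, however much the cell average drops.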